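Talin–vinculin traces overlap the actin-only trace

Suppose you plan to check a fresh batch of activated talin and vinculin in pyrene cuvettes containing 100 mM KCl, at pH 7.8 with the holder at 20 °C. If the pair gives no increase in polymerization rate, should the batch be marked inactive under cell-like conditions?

Such traces arise even with good protein, because at that temperature and pH the pair's nucleation disappears by 75 mM KCl. At 37 °C and pH 7.0, it strongly stimulates polymerization in 100 mM.

Leave the salt unchanged, heat the holder to 37 °C and use buffer adjusted to pH 7.0 while warm. Also test activity in 25 mM KCl at your original settings. For each condition, compare peak rates with neither protein, each alone and both. Accept the batch if it stimulates when warm. If both conditions fail, check preparation and activation first.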